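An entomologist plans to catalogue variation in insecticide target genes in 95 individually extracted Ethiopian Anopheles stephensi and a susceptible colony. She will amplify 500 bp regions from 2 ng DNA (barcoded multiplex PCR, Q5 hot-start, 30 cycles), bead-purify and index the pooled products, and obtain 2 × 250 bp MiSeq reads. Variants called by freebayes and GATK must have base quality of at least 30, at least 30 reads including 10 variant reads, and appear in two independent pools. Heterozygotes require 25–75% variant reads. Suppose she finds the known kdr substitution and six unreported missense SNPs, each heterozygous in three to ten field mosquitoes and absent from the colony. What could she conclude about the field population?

I'll start with how many molecules enter the reaction, since an early PCR error can pass for an allele when template is scarce. The haploid genome weighs roughly 0.25 pg, so 2 ng supplies about 8,000 copies. A first-cycle error would make up around 0.01% of the product or less, against a threshold of 25%. Q5 makes roughly one error per million bases per doubling, so 30 cycles add only a few thousandths of a percent at any site. Q30 base calls are wrong about once in a thousand, giving 0.03 expected errors in 30 reads where she requires ten. Context-dependent errors can be commoner, but they should also affect the colony, and are unlikely to reach heterozygous proportions in just a few insects across independent pools.

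Could reads be assigned to the wrong mosquito? Barcode swapping typically affects a few percent at most, well below 25%, and it would only redistribute an allele already present.

I also wonder about seeing only heterozygotes, which can indicate a co-amplified paralogue. But three to ten copies among 190 chromosomes give allele frequencies of 1.6–5.3%. Even at the top of that range, random mating predicts only about 0.26 homozygotes among 95 insects, so finding none is expected. A fixed paralogue would show up in nearly everyone.

I'd conclude that the sampled population carries the known kdr substitution and six very probably real, previously unreported missense polymorphisms, each at a sample allele frequency of roughly 2–5%, assuming all 95 were called at diploid loci. She can catalogue them as such. Their absence from one colony is readily explained by founder effects or drift, so whether the six affect resistance is a separate question for bioassay-linked genotyping or functional tests.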